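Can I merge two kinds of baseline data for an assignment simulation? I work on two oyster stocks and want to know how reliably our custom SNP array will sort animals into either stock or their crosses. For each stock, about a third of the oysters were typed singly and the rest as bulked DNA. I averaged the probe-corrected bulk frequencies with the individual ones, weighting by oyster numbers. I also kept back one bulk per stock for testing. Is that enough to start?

Both baselines need adjusting first, since both partly rest on bulks. Array noise, probably together with missed rare alleles, can make stocks look too distinct. Your reserved bulks have the same errors, so they can confirm an overoptimistic answer.

Type some oysters both singly and in bulks, ideally outside the calibration set. Compute Fst each way against one unchanged comparison population, across the genome and for your panel. The differences estimate your inflation.

In both baselines, change 0 to 0.025 and 1 to 0.975, tuning that margin to the real frequencies of alleles the bulks missed. For each frequency f, sample Beta(kf, k(1 − f)), initially with k = 200, and accept the first value nearer than f to the other stock's frequency. Reduce k until panel Fst between the simulated stocks drops by at least the measured inflation. Then simulate assignment, and repeat on stocks uninvolved in marker choice to address selection bias.

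The recipe has only been evaluated with simulated hybrids, and it gives deliberately cautious inputs that you should not report as unbiased frequencies.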